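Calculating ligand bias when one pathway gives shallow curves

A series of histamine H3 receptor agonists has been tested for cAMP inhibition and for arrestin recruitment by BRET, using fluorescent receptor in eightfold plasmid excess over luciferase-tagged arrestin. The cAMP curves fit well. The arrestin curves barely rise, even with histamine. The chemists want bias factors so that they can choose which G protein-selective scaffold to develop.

Possible cause: H3 can be active without ligand. Abundant receptor may already hold most of the arrestin, which depresses measured efficacy and can masquerade as G protein bias. Normalizing to histamine cannot restore a missing response, so postpone the calculation.

Diagnosis: Compare vehicle wells with donor-only cells, then apply an inverse agonist such as pitolisant. An elevated acceptor/donor emission ratio that falls with the drug points to prior recruitment. A flat response without an elevated baseline needs a different explanation.

Remedy: Leave arrestin DNA low and constant, and dilute receptor DNA across a thousandfold range, replacing it with empty vector. Go far below 1:1, because modest reductions may leave arrestin fully occupied. Test vehicle, saturating histamine and inverse agonist throughout, checking that donor counts hold steady. Look for the histamine rise to grow as the inverse agonist drop shrinks. Adopt the level with the greatest reproducible rise, rerun the compounds and calculate bias from those curves.

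Limitation: The supporting arrestin evidence concerns tagged P2Y1 in one cell line. Your dilution series will show whether H3 behaves similarly.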